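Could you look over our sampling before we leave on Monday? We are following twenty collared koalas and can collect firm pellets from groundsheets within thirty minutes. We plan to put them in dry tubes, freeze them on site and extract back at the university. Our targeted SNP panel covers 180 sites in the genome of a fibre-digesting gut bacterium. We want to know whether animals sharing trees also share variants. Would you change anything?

Go ahead and freeze them whole. Shaking a fresh pellet in lysis buffer and freezing the wash matters when you are genotyping the koala itself, because its cells lie on the surface and are poorly recovered by shaving after freezing. Your panel targets a gut bacterium, whose DNA occurs throughout the pellet, so you need the bulk material. Keep the samples frozen, trim away the exterior that touched the sheet, homogenise the rest and extract a consistent mass with bead beating. Include extraction blanks as usual.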